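A control that quietly does the treatment's job makes the treatment look ineffective. Infected mice given only the drug solvents DMSO and polyethylene glycol can have fewer bacteria and less inflammation than mice given saline. A medicine judged against those solvents has less room to show its benefit.

Likewise, prolonged wet contact with uncoated steel can greatly deplete some viruses. An antiviral coating may then appear worthless beside the steel, although comparison with inert plastic would reveal that both surfaces are active.

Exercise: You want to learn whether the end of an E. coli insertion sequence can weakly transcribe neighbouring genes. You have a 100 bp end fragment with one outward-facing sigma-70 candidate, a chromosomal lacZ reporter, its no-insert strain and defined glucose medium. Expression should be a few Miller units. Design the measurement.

Solution: The tempting control makes some enzyme, just as solvent treats and steel disinfects. Its reading can exceed an insert's real background, for reasons still unsettled, so subtraction could erase the outward promoter however precise the assay.

Saline and plastic have no ready-made equivalent here, because each insert may set a different background. You must construct one by disabling this fragment's −10 element. Substitute thymine for adenine at −11, retaining the length and both junctions. Measure mutant, intact and no-insert strains in one experiment, and call the end active if mutation consistently lowers expression. Until then, a reading near the no-insert value is inconclusive.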